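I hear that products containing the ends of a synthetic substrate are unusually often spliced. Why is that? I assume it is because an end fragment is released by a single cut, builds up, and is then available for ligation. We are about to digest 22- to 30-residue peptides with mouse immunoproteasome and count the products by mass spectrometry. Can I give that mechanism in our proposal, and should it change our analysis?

Give it only as a possibility. The effect itself is clear for constitutive 20S, where spliced assignments make up about half of unique end-containing products and about an eighth of internal ones. In favor of your explanation, ordinary end fragments are more abundant than ordinary internal fragments. Spliced end products show no such excess, however, and some of the gap might come from searching for spliced and ordinary peptides with different minimum lengths.

Your analysis need not wait for the mechanism. Although the pattern has not been established for immunoproteasome, allowing for it is cheap, and pooling risks exaggerating what proteins would give.

Subtract enzyme-free identifications first. Because digested impurities also imitate splices and escape that subtraction, exclude junctions found in faulty chains in the starting material, and retest important products on an independent synthesis. Use one length cutoff throughout, say eight residues. Then separate products having the substrate's first or last residue, in either partner, from those having neither, and report a spliced share for each set.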